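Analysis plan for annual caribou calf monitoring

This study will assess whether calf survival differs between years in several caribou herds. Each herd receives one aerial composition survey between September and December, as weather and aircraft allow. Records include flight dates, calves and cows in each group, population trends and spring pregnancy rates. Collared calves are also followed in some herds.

Years will be compared at a common reference day within the sampled range. Raw ratios are unsuitable because they can increase during autumn despite mortality, possibly as mothers rejoin visible groups. A fixed protocol does not prevent this. Because support is observational and regional, we will estimate the effect locally.

1. We will plot survey day against year to confirm that their effects are separable.
2. We will fit ratio = intercept + b × day + c × year, with random herd intercepts, separately for growth and decline.
3. We will subtract b × (survey day − reference day) from each ratio.
4. We will repeat this at both confidence limits of b, regardless of significance, and incorporate sampling error. Differences that timing and sampling could explain will be reported as not established.
5. We will estimate survival as adjusted calves per cow divided by the spring proportion pregnant, assuming negligible cow mortality.

Collar survival to the same day provides a check, although only partial agreement is expected. Because sampling mainly early-born calves can overstate survival, we will fit a Cox model with collaring date and average its predictions over the herd's birth dates.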